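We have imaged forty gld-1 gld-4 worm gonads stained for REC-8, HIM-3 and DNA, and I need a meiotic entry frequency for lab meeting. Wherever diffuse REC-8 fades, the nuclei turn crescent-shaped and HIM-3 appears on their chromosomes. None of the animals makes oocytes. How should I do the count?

Use the images you have. HIM-3 misleads when a mutant enters meiosis without showing the protein, as gld-1 gls-1 does, and that calls for phospho-SUN-1 staining. Your mutant shows HIM-3 exactly where REC-8 and nuclear shape indicate entry, so the standard stain is adequate.

Count each gonad with a strong nucleoplasmic REC-8 drop, crescents and chromosomal HIM-3 as positive. Divide by the number scored and name your markers. Missing oocytes do not alter the score, since cells can begin meiosis and later abandon it.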